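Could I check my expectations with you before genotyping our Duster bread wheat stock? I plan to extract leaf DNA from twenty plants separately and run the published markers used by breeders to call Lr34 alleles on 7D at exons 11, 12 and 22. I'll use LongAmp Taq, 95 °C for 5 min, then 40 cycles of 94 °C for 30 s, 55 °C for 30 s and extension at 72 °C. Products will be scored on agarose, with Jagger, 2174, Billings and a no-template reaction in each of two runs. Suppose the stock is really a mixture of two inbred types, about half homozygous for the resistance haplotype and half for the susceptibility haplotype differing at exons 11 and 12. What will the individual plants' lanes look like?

I first ask what these markers were built for: inbred hexaploid wheat, with one Lr34 locus on 7D and primers that distinguish it from its relatives. A mixture of two homozygous bread wheat types fits that description, provided each extract comes from one plant.

Could related A or B genome sequences mimic a second allele? At 55 °C for 40 cycles I can imagine faint side products, but to mislead me they would have to resemble the diagnostic band in size and strength. The markers were developed against those same genomes, and such products should also appear in Jagger, 2174 and Billings, so I consider this unlikely. For any marker scored after restriction digestion, incomplete cutting could also imitate two alleles, but the control carrying the cuttable allele should expose that.

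So I expect each plant to show one allele's pattern per marker, with exons 11 and 12 agreeing. Roughly ten plants should match resistant 2174 and the rest susceptible Billings, although a split such as seven to thirteen would be unremarkable. At exon 22, all should show the non-Jagger pattern, and the no-template lanes should be blank. Both alleles appearing reproducibly in single plants would point away from a simple mixture, towards heterozygosity or a duplication.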